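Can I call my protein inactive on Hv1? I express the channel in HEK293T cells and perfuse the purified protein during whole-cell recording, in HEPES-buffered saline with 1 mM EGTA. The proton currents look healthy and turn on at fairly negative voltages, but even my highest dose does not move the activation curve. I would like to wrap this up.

The EGTA in your saline is what stands out. On its own, it moves Hv1 activation about 40 mV negative in these cells, enough to hide even an activator such as albumin. Repeat the experiment in chelator-free saline, comparing no addition, protein, EGTA and both at the same pH. If the protein works only without EGTA, it might either bind the channel or mop up zinc. Tell these apart by checking whether the response survives in H140A, a mutant with low zinc affinity, and whether FRET shows association.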